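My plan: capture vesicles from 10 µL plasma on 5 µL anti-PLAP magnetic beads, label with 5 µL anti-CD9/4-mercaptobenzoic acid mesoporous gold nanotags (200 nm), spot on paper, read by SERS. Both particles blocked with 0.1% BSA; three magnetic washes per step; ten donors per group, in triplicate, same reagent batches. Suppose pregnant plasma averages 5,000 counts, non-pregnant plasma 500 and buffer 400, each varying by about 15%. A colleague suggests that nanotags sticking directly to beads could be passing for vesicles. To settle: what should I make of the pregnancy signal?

Let's put the three numbers on the board: 400 for buffer, 500 for non-pregnant plasma and 5,000 for pregnant plasma. Your colleague's mechanism is reasonable, since large gold particles can adsorb to beads or be carried along in the pellet despite blocking and washing. But our buffer sample contains the same beads and tags and goes through the same washes. Direct sticking, carryover and any paper background together therefore give about 400 counts, or 8% of the pregnancy signal.

Could plasma make the beads stickier by coating them with protein? Non-pregnant plasma tests that, and it adds only about 100 counts. For sticking to explain our result, it would have to rise about tenfold specifically in pregnancy. Fibrinogen and lipoproteins do increase in pregnancy, but even tripling the whole plasma contribution would take us only to roughly 700. The scatter doesn't close the gap either, at about 750 counts in the pregnant group and 75 in the controls.

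We might also ask whether soluble PLAP could pass for vesicles. It could occupy the capture antibody, but it has no CD9 to recruit a tag, so it would tend to lower the signal. Our sandwich needs PLAP and CD9 on the same captured object, which is what we expect of vesicles shed by the placenta.

So we should read the pregnancy signal as specific detection of PLAP-positive, CD9-positive material, most plausibly placental vesicles. It is ten times the matched plasma control, with a net signal of about 4,500 counts, and direct sticking contributes only a small floor that we have already measured. We can go ahead as planned, using non-pregnant plasma as the baseline. Turning those counts into vesicle concentrations would require a calibration curve.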